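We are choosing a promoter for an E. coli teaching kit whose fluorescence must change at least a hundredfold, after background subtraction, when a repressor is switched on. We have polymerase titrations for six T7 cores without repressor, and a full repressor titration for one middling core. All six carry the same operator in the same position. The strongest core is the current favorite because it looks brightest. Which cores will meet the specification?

The favorite has more drive than the core whose repression was measured. Define drive x = T/K_A, polymerase level over the core's activation constant. Empty, polymerase-bound and repressor-bound promoters have weights 1, x^m and (R/K_R)^n, with m fitted. Competition alone predicts background β at saturating repressor R, but real promoters retain an empirical leak proportional to drive:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Calculate δ = (floor − β)/x from the measured plateau. The best background-subtracted ratio is then 1 + αx^m/[(1 + x^m)δx], which falls once activation approaches its maximum α. Shortlist cores exceeding 100, and confirm their floors.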